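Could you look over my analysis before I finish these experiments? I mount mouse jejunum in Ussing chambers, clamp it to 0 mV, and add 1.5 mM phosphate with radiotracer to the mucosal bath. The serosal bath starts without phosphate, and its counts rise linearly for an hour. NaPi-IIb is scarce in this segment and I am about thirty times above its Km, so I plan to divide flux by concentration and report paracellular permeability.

First, run the experiment backward in matched tissue. Put 1.5 mM phosphate and the tracer on the serosal side, leaving the mucosal side phosphate-free. At zero voltage, diffusion should give equal fluxes in both directions.

You need this check because a saturated carrier is working at full speed, and even a scarce one can outpace diffusion at 1.5 mM. It also keeps running under a clamp and gives a linear time course.

Call your existing flux Jab and the reversed flux Jba, and put a confidence interval on their ratio. If it lies tightly around one, your calculation stands. If Jab is larger, estimate active flux as Jab − Jba and permeability as P ≈ Jba/C, where C is the donor concentration. Your original value would be too high by the factor Jab/Jba, more than twofold if active transport dominates.

Evidence on the active share is thin, so measure it in your own tissue. Mount carefully, since edge damage, like transcellular secretion, inflates Jba. Until you have both directions, report only apparent total permeability.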